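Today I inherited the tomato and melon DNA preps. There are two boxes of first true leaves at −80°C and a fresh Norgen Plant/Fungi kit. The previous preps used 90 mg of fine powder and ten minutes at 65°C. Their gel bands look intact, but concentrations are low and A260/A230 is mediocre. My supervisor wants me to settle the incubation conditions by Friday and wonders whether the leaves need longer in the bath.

My first move should be to try removing the bath. With this CTAB kit, young tomato and melon tend to yield about one and a half times as much at room temperature. Longer heating assumes that release is limiting, whereas heat might be bringing out polysaccharides that spoil silica binding. Neither that mechanism nor the benefit is firmly established, so I will check here.

I need about ten powders per crop, each divided into two 45 mg portions. Five pairs would be quicker, but could never reach two-sided significance at 0.05 in a Wilcoxon signed-rank test.

Both portions receive 500 µL Lysis Buffer L, 1 µL RNase A and 20 seconds of vortexing. One spends ten minutes at 25°C and its partner ten at 65°C, each inverted three times. Everything afterward stays identical.

For each crop separately, I will take natural logs of the unheated-to-heated fluorometric yield ratios, test them against zero, and exponentiate their mean. If heat depresses both yield and A260/A230, I will suspect co-extracted contaminants and recommend 25°C, provided the bands remain intact.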